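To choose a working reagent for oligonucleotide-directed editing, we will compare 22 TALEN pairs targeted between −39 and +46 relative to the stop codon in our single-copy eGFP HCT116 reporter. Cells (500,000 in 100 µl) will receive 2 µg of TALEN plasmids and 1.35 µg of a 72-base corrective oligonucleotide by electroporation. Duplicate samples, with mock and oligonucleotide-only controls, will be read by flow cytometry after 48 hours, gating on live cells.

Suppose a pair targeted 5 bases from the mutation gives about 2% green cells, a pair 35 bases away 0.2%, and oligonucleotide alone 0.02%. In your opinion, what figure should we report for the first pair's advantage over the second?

Each target position is cut by a different TALEN pair, so distance from the mutation is bound up with how well that pair is expressed, binds and cleaves. The pair at 35 bases might simply be a poorer nuclease. That would matter if the aim were to measure how correction falls with distance. Here the aim is to choose a working reagent, and cutting efficiency is part of what makes a reagent good. Whether the first pair wins through proximity, activity or both, it yields more corrected cells with the same oligonucleotide, dose and readout, so the comparison stands without a separate cleavage assay.

The figure to report is about tenfold, from 2% against 0.2%. Subtracting the oligonucleotide-only background gives 1.98 divided by 0.18, or 11, but duplicates would not justify distinguishing that from ten. Both pairs are clearly above the oligonucleotide alone, by roughly 100-fold and tenfold respectively. Counting should be adequate too: if 100,000 live cells are acquired, the two samples would contain about 2,000 and 200 green events, giving a sampling error of roughly 7% on the ratio, which is tiny beside the difference.

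I would show the individual duplicate values and write: "The pair targeted 5 bases from the mutation gave approximately tenfold more eGFP-positive live cells at 48 hours than the pair targeted 35 bases away (2% versus 0.2%; oligonucleotide alone, 0.02%)." Of these two, the first is the one to take forward.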